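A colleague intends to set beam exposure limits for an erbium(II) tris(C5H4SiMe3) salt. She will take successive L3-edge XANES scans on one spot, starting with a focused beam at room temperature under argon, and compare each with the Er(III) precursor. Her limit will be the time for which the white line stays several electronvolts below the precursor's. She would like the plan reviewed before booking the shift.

Base the limit on the second derivative, supported by UV-vis, and drop the requirement for a large shift. Erbium's added electron enters 5d and lowers the white line by at most 1 eV, so undamaged material would fail her first scan.

She should also use an unfocused beam, vacuum and 8–100 K together. These preserve the samarium analogue for hours, whereas her proposed conditions oxidize it in seconds.

Have her run the salt, precursor and a 1:1 mixture against one foil, then differentiate twice with matching grids and smoothing. Er(III) gives an extra minimum 2–3 eV below the white line, which Er(II) lacks. Modest oxidation might not show there, so she should compare UV-vis spectra of air-protected material before and after irradiation for a coarse measure of survival. Finally, she should expose a scanned portion to air and check for a slight upward shift. The minimum serves to flag air damage only if it appears then.

Set the limit comfortably within the longest exposure that leaves the minimum absent and passes both controls.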